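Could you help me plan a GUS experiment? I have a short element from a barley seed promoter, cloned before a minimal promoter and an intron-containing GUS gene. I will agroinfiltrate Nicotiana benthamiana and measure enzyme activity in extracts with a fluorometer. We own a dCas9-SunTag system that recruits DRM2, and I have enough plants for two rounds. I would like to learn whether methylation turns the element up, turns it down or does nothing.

The usual design recruits only a methyltransferase, which assumes the delivered DNA stays unmethylated. If the leaf methylates it first, a real response can disappear, however much DRM2 your SunTag recruits.

In round one, run a dCas9 fusion to the human TET1 catalytic domain beside DRM2, with dead versions of both and plain dCas9. Give central, end and scrambled guides their own patches, keeping comparisons within a leaf. Check that a bare minimal promoter and a methylation-independent element stay unaffected.

For each enzyme, take targeting over scrambled GUS activity and divide by the same ratio for its dead version. Test the logged values against zero across plants. A fall with TET1 means methylation turns the element up, and a rise means it turns it down. Read DRM2 the opposite way, and suspect binding if inactive proteins act similarly.

Save tissue for bisulfite sequencing, because host methylation is not firmly established and a null requires proof of editing. In round two, repeat whichever enzyme had room to act. If the element starts saturated, move methylation gain to baker's yeast, remembering that it lacks plant regulators.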